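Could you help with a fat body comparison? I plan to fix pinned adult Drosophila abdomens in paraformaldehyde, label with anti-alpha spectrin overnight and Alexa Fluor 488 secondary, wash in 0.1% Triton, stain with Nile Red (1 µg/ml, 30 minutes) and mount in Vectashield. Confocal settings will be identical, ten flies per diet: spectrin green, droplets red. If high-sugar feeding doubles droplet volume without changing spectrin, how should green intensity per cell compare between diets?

Unchanged spectrin should give roughly unchanged antibody signal per cell, but your green channel will also collect Nile Red. Its spectrum depends on its surroundings, and in triglyceride droplets it is efficiently excited at 488 nm and emits strongly in the green-yellow, overlapping Alexa Fluor 488. At 1 µg/ml in cells packed with lipid, that signal could easily rival or exceed a thin rim of spectrin staining. Identical settings preserve the bias, and sequential scanning cannot remove it because the 488 nm line itself excites the dye.

Cell enlargement could also spread the same spectrin over more membrane and lower its mean brightness, but that would not change the integrated antibody signal and is probably the smaller effect.

Expect green intensity per cell to be higher on high sugar, even with spectrin unchanged. The increase could approach twofold if droplets dominate: if they supplied half the control signal, it would be roughly 1.5-fold. Image Nile Red-only tissue from both diets at your settings to measure this. For the real comparison, measure spectrin in samples without Nile Red, or use a far-red secondary with 633–647 nm excitation and check single-stain controls. A cortical mask helps only partly, because droplets press against the membrane.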